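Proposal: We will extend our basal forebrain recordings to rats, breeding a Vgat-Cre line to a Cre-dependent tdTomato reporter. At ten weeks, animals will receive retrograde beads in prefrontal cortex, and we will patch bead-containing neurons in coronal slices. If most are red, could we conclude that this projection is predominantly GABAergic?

Review: The classification rests on an irreversible tag that is available from the embryo onward. Such tags accumulate in every cell that ever expresses the driver, whatever it later becomes. Cholinergic neurons also project to cortex, so tagging them would inflate your GABAergic share.

In mouse basal forebrain, a Vgat-IRES-Cre cross can label most cholinergic neurons, which makes adult virus preferable, although ChAT-Cre crosses usually match virus for specificity. Findings vary between laboratories, and in rats this is only a suspicion.

Please settle it by staining red, bead-containing cells for ChAT and probing them for Vgat RNA. If many are cholinergic, label with a Cre-dependent AAV in adults instead. The mouse recipe is about 30 nl, with recording four weeks later, but pilot the volume in rats and repeat the histology. Because viral coverage is incomplete, use it to select cells for patching, and estimate the projection's composition from the stains.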